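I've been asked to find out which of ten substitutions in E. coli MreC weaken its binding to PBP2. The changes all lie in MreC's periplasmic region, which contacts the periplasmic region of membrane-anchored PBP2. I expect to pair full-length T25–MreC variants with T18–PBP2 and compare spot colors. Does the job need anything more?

I would remove MreC's anchor if I were screening its self-interaction, where full-length fusions miss some mutants that go negative as cytoplasmic domains. Here, though, the partner is anchored PBP2, with its binding site in the periplasm. A cytoplasmic MreC fragment could never reach that site, so even wild type would tell me nothing.

Both proteins keep their anchors, with the tags on their cytoplasmic ends. I'll include the wild-type pair and empty vectors, check expression of any pale variants, and run the full-length assay as planned.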